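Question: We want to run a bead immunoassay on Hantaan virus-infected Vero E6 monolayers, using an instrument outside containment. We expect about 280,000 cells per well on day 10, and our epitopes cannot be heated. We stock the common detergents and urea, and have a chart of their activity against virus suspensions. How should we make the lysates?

Best answer: Look at what your chart was measured on: an agent separated from the material it normally occupies. Tests under such contrived conditions tend to underrate hardiness, because they alter or remove sources of protection. Some wheat, for example, falls to bunt fungus after cold-room treatment and greenhouse growth, yet resists it outdoors. The long chill is probably responsible.

Your virus will be among cells, so picking the chart's winner could put infectious material into that instrument. Picking the fiercest reagent could too. SDS is effective against suspended hantavirus, but at 1%, unheated, it leaves monolayers infectious after 30 minutes. Neither 8 M urea nor 1% Triton X-100 is dependable. Mild 0.5% NP-40 for 30 minutes leaves no detectable virus, an empirical finding with a small evidence base.

Start there, testing your full buffer on infected wells with the most cells and least liquid you will use. Dilute and ultrafilter twice at 100 kDa, then culture the retained material for at least 7–9 days. Include saline-treated infected cells and a spiked, processed uninfected lysate to show that survivors would be found. Use immunostained plaques, since hantaviruses cause little visible damage. One positive treated replicate fails the method, and a pass still needs biosafety sign-off.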